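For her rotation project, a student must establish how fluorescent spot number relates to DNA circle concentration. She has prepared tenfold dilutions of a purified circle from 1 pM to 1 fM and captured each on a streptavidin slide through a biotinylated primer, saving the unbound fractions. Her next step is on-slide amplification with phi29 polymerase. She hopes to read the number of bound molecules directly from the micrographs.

**1. Will ordinary phi29 buffer let her equate spots with molecules?**

It will not do so reliably. The DNA spreads along the surface as it is made, leaving weak, irregular signals with several maxima. One molecule might register as no spot, one spot or a few.

**2. What brings the relationship close to one to one?**

Amplifying in 15% PEG 4000 does, by making the products bright and round. It works much better than compaction oligonucleotides. To 27.75 µl of water she adds 5 µl of 10× buffer, 15 µl of 50% PEG 4000, 1.25 µl of 10 mM dNTPs and 1 µl of 10 U/µl phi29. The sealed, humidified slide then spends two hours at 37 °C before washing and staining.

**3. What would show that it worked?**

Log count plotted against log concentration should have a slope of about one. However, missing a constant fraction also gives that slope. She should therefore scale her field counts to the whole well and check that they approach input minus unbound circles, both measured by junction-spanning digital PCR.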